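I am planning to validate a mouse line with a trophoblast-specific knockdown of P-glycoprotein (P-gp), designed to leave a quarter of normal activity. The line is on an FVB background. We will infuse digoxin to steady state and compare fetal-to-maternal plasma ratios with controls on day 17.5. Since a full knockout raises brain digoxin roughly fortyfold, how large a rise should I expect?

Your forecast borrows a probe's sensitivity from another organ. Sensitivity depends on the paths available through a tissue as well as on the transporter, and an unguarded path running alongside the guarded one dilutes the response.

Mouse placenta seems to offer such a path. P-gp lies between two syncytial layers, and the gap junctions connecting them probably admit digoxin, which is narrow and permeates membranes poorly. The expected fold change is R/[1 + a(R − 1)], where R is the full knockout effect and a is the activity remaining. For placental digoxin, R is only about 1.4, so expect a rise of about 27%. That could vanish in the scatter and make a successful knockdown look like a failure.

Validate the line with paclitaxel, a wider, lipophilic substrate. Its R is about 7.5 at this age, which predicts nearly a threefold rise. Try 3 µg/h subcutaneously for 48 hours, checking that concentrations level off. Control fetuses will have only 1–3% of the maternal concentration, so aim to quantify 0.2 ng/mL. Finally, determine maternal and fetal unbound fractions by equilibrium dialysis in both genotypes, and compare unbound ratios.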